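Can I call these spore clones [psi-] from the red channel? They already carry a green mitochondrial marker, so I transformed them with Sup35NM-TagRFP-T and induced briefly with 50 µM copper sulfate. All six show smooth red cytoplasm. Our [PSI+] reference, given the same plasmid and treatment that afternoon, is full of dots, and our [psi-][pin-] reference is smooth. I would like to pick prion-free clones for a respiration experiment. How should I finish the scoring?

Diffuse fluorescence counts as evidence of [psi-] when the same construct reveals existing aggregates in a known positive. Yours does, so you can read these clones in the usual way.

The red reporter that causes trouble is Sup35NM-mCherry. With that fusion, even [PSI+] strains mostly look smooth, probably because proteolysis releases pieces that keep fluorescing but cannot enter aggregates. You used TagRFP-T, which is a suitable red tag for this assay. It also gets degraded, but its fragments appear to be dark, and foci remain visible. Your dotted reference shows that it works in your hands.

Here is how I would finish.

1. Use images taken at the shortest induction that gave clear dots in the [PSI+] reference. Compare all strains at that time point with the same microscope settings.
2. For each clone and both references, divide the number of cells with foci by the number of fluorescent cells examined. Look through the depth of each cell so that you don't miss a dot above or below the focal plane.
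3. Keep any rings or rods in a separate tally. They suggest new aggregation in a [psi-][PIN+] cell during induction, so they should not count toward an inherited prion.
4. Call a clone [psi-] if its fraction matches the negative reference and lies well below the positive. From your description, all six qualify.
5. Confirm the clones you keep, as you would after any imaging assay. On a semi-denaturing agarose gel, they should lack the SDS-resistant Sup35 present in your [PSI+] reference.

You have no reason to change tags or investigate reporter fragments, and moving to GFP would only put the signal in the same channel as your mitochondria. Note the construct and control results beside your calls, and go ahead with the respiration work.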